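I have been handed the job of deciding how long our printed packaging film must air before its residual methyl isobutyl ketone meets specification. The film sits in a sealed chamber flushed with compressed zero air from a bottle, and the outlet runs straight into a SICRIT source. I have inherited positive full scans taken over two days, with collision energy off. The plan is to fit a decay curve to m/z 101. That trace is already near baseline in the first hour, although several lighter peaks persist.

I should repeat the measurement with humidified gas before fitting any airing time. A flat trace at 101 does not show that the solvent has gone. With bottled air and a sealed chamber, there may be too little water for gentle protonation. My first thought would be to extract the NO⁺ adduct at 130, but proton transfer can remain dominant, now from m/z 29, probably N₂H⁺. Subtracting nitrogen's proton affinity, 494 kJ/mol, from the ketone's leaves well over 300 kJ/mol. That would fragment nearly all my MH⁺, so those lighter peaks could be the solvent itself.

I will scan a blank from m/z 10 and look for 29, 30 and 32. Next I will add water-bubbled air downstream of the chamber, making up about three quarters of the inlet flow, and wait at least eight minutes. I will calibrate 101 at that fixed humidity. Since the mechanism is only inferred, I will also fragment 101 in argon near 20 V and see whether its products match the old scans.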